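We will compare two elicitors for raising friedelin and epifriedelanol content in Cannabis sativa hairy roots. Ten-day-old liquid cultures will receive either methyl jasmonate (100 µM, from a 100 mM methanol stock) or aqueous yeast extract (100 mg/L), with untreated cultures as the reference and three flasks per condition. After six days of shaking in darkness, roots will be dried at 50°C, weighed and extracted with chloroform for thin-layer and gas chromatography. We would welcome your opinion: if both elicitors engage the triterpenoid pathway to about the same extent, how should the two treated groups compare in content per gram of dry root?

Only the jasmonate cultures receive methanol, so could the solvent skew the comparison? The thousandfold dilution leaves 0.1% by volume, a routine carrier level that plant cultures generally tolerate well. It would have to shift triterpenoid accumulation or root growth appreciably over six days, which is unlikely beside the effect of 100 µM methyl jasmonate and ordinary variation among three flasks. Both groups are dried and extracted identically, and expressing content per dry gram accounts for differences in harvest size.

If the elicitors engage the pathway equally, the two groups should contain about the same friedelin and epifriedelanol per gram of dry root, with both above the untreated cultures.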